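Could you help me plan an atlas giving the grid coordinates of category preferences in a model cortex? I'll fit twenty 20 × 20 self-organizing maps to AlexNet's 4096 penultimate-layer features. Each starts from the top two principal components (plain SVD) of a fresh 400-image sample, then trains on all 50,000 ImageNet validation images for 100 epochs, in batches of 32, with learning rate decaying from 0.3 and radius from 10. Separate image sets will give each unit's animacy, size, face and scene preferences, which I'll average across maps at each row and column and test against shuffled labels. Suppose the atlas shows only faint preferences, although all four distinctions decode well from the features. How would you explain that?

Averaging at a given row and column assumes that the coordinate means the same thing in every map. A self-organizing map, however, learns only neighbourhood relations. On a square grid, all eight rotations and reflections of a layout fit equally well, so any common orientation must come from initialization.

The 400-image samples might seem too small to provide a representative start. They should nevertheless capture the dominant feature directions roughly, and 100 epochs on 50,000 images, beginning with a radius of half the grid, will overwrite their finer peculiarities. Sampling bias is unlikely to weaken preferences within a map.

Orientation is a much larger problem. SVD determines each component only up to its sign, so fresh samples can return essentially the same axis pointing in opposite directions. That mirrors the starting grid, and components with similar variances can also swap or rotate. Larger samples would not remove the sign ambiguity, and training has no reason to restore a common orientation. If ten maps place animate images on the left and ten on the right, a strong gradient averages to nearly zero. Even a fifteen-to-five split halves it. A corner face patch becomes several faint patches, while mainly centre-versus-edge structure survives. Shuffling labels cannot recover what averaging has cancelled.

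The likeliest explanation for the faint atlas is therefore that well-organized maps were averaged in different orientations. Decodability alone does not guarantee spatial clustering, so the first check is to plot each map and measure its preference strength and clustering separately. Each map should then be aligned to a reference by choosing whichever of the eight transformations best matches its weight vectors, without using the test images. Alternatively, all runs can share one initialization, with alignment still checked afterwards. The resulting atlas should be considerably sharper, with coordinates meaningful only relative to the chosen reference.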